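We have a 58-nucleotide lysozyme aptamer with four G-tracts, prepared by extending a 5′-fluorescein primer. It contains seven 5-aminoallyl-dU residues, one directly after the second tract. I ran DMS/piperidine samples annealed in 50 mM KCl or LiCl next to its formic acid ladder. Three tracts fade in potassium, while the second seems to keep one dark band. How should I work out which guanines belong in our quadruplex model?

That dark band may be the neighbouring aminoallyl-dU (X), so renumber the gel before dropping any guanine from your model. X is cleaved in both reactions, although the thymine it replaces would leave a gap.

Write out every A, G and X for the ladder, and every G and X for the DMS lanes. Give each a fragment length one less than its position. Align this list with a distinctive cluster and work outward, confirming that the resolved ladder has gaps only at C and unmodified T. Counting guanines alone would put you one further guanine out of register at each X.

Next, subtract background and divide each band by its lane total. Calculate 1 − (KCl signal / LiCl signal) for the guanines, leaving X out, since including it can make a protected tract look exposed.

The evidence for X cleavage is only qualitative, so darkness cannot identify your band. To check it, prepare the aptamer with dTTP and see whether that band disappears from the lithium pattern.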